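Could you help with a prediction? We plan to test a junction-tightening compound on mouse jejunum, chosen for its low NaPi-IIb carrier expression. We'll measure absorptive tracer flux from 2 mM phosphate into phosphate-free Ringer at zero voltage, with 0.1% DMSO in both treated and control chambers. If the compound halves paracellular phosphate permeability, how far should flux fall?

Solvent effects are the usual worry, but your matched DMSO takes care of the comparison. I would look instead at using an overall rate to represent one pathway, since anything else contributing makes that pathway seem bigger. Microbiologists who measure polysaccharide by dye removal face this when gentamicin also pulls dye out of solution.

Your extra contribution is phosphate carried through cells. If the compound spares it, flux will fall by less than half, and you could undervalue a good compound.

Sparse carriers can deliver much of the flux even when saturated. Mouse jejunum shows an absorptive excess at 2 mM, though the directions are alike at 70 mM. Your active share needs measuring, so reverse both gradient and tracer in matched treated and control pieces. Expect absorption to halve only if the control directions match. Otherwise, expect it to drop by roughly half the control reverse flux, and judge the compound on that reverse direction.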